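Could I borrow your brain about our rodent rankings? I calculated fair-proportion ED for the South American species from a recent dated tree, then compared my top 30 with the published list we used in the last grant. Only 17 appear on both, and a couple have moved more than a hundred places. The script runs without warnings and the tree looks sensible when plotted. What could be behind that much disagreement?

My best bet is that the two lists come from different trees, with different species coverage. Fair-proportion ED depends heavily on terminal branches, and rodent scores are tightly bunched, so small changes can move a species a hundred places.

- Pruning is the first thing to rule out. If you cut the tree to South America before calculating, species inherit branches they really share with relatives elsewhere. Calculate on the full tree, then filter.
- Some published scores may be imputed for species missing from their tree. Sharing out relatives' ED, as older mammal EDGE lists did, tends to run low, while genus or family means tend to run high. This may not hold for your rodents, so check whether the big movers were imputed, and how.
- Taxonomy and sampling could also explain the big movers. A newly added sister can nearly halve ED, while missing relatives inflate it. Reconcile names against the Mammal Diversity Database.
- Dates and placements may differ, especially for species added without DNA. Use median ED across 100 or more posterior trees if available.
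- The published ranking may be EDGE or EDGE2, which includes extinction risk. Check its methods and compare like with like.

The quickest test is to run your script on the published list's tree. Reproducing their tree-derived scores points to the tree or imputation, while failing points to the method. Your scores across all tips should also sum to the total branch length.

If their tree is unavailable, plot log scores against each other for shared species, coloured by whether theirs were imputed. An offset confined to those points implicates imputation, whole clades shifting suggests dating or pruning, and isolated outliers suggest taxonomy. If the method checks out, use the newer ranking and present the 17 as your most robust priorities.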